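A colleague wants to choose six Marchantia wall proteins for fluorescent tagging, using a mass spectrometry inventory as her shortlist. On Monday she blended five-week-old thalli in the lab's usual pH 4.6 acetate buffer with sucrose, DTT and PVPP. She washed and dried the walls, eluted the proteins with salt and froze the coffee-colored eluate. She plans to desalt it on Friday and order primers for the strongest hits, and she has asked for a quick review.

Repeat the preparation before choosing any genes, this time with tris(2-carboxyethyl)phosphine (TCEP) in the buffer before blending. That color points to oxidized phenolics, which can attach to proteins and hide good candidates from the search. Friday's gel filtration will not clear it.

The usual recipe falls short because DTT alone does not stop mature Marchantia from browning, although its total phenolics resemble those of plants that extract cleanly. Acid probably leaves too little DTT in its reactive form, whereas TCEP keeps working.

Harvest 35–40 g of fresh thalli. Make up 5 mM sodium acetate with 0.4 M sucrose and about 1% PVPP. At the last moment, add 10 mM TCEP, 20 mM DTT and protease inhibitors, then bring the pH back to 4.6, since TCEP hydrochloride lowers it. Blend at 4°C and continue as before.

Submit the sample once you have a light brown extract with distinct, repeatable SDS-PAGE bands. TCEP clearly improves the color, but a gain in identifications has not been measured, so do not count on a longer shortlist.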